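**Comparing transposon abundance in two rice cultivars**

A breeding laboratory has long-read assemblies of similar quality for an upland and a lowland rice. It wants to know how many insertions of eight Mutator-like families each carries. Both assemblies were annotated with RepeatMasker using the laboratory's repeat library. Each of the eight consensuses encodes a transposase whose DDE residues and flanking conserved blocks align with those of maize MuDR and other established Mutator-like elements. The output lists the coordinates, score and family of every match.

Begin by establishing what the family labels rest on, because every count depends on them. RepeatMasker transfers the library's classification to each match without testing it. Where an entry was named without transposase evidence, as has happened with vertebrate Mutator entries, all its copies may be credited to the wrong superfamily, and the consensus must be examined first. Here all eight consensuses already have a catalytic domain that aligns with established members. Their hits can be counted directly, as follows.

1. Confirm that both runs used the same library version and search settings, since a more sensitive search finds more old copies.
2. Extract the matches to the eight families from each output file, applying the same score and length cutoffs to both.
3. Resolve overlaps. Where two families match the same stretch of DNA, keep the higher-scoring assignment so that the locus is counted once.
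4. Join fragments that belong to one insertion. A deletion or a nested element can split a copy across several lines. Use the ID column, together with strand and position in the consensus, to reunite the pieces.
5. Count the joined insertions in each family, and add the eight counts to obtain the total for each cultivar.
6. Sum the bases covered, without counting any twice. The percentage occupied is 100 × covered bases ÷ assembly length, excluding gaps. If the assemblies differ in size, also give insertions per megabase.
7. Tabulate the cultivars side by side, stating the software version, library, cutoffs and joining rule.

The resulting numbers can be reported as Mutator-like insertions without further classification work. They describe the eight families the laboratory asked about, and the caption should name them. Because the assemblies are of similar quality and were processed identically, the ordinary comparison of counts answers the question.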